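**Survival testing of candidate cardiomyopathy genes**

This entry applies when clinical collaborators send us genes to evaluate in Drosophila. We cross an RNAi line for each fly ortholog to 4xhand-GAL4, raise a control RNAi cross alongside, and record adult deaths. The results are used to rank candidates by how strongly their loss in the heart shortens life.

1. Remove both wings on eclosion day from knockdowns and controls alike. This driver can damage wings, probably through the wing hearts, and affected flies may die stuck in food. For Stim and Orai, skipping removal exaggerates the deficit roughly 2.5-fold, enough to upset a ranking.
2. Log wing damage as you cut, and keep every fly. Choosing undamaged ones could favor weak knockdown.
3. Cut near the hinge under brief, matched CO₂, avoiding the thorax, legs and halteres, so that handling affects genotypes equally.
4. Keep up to ten same-sex flies per vial at 25 °C, scoring and transferring every three days. Use at least three independent cohorts of about 30 per genotype, because cohorts vary.
5. Rank by wingless control median minus wingless knockdown median, using Kaplan–Meier curves, so that wing damage does not count.
6. Run winged groups too and compare deficits. Evidence covers only two related genes, so each candidate needs its own estimate.
7. Confirm hits with wing-sparing tinC-GAL4 and heart imaging, because clipping leaves other tissues expressing the driver in play.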